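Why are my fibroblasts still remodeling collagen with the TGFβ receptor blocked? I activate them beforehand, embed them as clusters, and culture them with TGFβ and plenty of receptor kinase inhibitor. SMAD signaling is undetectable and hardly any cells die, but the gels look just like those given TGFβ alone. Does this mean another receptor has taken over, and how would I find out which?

Gels like yours can result when an inhibitor shuts down one stimulus and supplies another. LY2109761 curbs remodeling around 2 µM, but around 20 µM it can activate ERK and induce remodeling without added TGFβ. SMAD stays off and cells survive at either dose, so your checks would miss it. Before hunting for receptors, do the following, giving priority to steps 2 and 3.

1. Confirm that your preactivated cells remodel more with TGFβ than without. For example, at 72 hours, average confocal reflection through the stack in a fixed, cell-free region between clusters 900 µm apart.

2. Measure remodeling at 0.25, 0.74, 2.2, 6.7 and 20 µM inhibitor, added 90 minutes before TGFβ. Match DMSO at no more than 0.2%. With few wells, try 2 and 5 µM. Even 10 µM may be too high.

3. Run inhibitor without TGFβ, especially at the top dose. A signal above vehicle means the drug is stimulating remodeling.

4. Calculate inhibition as (T − D)/(T − C), where T is TGFβ alone, D is TGFβ with drug, and C is vehicle. Look for a rebound before fitting anything.

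5. Measure phospho-ERK over total ERK, SMAD activity and cell death. Keep the lowest dose that shuts off SMAD and reduces remodeling without increasing ERK activity or death.

6. If high-dose remodeling persists, reduce the dose first, then see whether a nontoxic dose of the MEK inhibitor PD0325901 removes the high-dose effect. MEK and ROCK inhibitors also block TGFβ-driven remodeling, so they cannot replace steps 2 and 3.

The evidence is limited to one dermal fibroblast system, so retitrate when cells, compound or feeding change. GW788388 also rebounds, but the ERK link comes only from LY2109761, with ERK measured in 2D. The presumed off-target is unidentified, MEK may not be sufficient, and relevance in vivo is unknown.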